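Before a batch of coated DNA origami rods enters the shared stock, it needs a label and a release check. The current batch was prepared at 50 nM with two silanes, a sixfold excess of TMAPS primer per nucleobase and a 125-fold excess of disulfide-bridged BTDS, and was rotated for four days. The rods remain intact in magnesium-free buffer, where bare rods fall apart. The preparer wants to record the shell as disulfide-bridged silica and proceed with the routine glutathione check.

Label the batch as proposed and proceed. A recipe can misrepresent a shell when tetraethyl orthosilicate (TEOS) competes with BTDS, because even a minority of TEOS may build an uncleavable network first. These rods received only primer and BTDS, so that competition cannot have occurred.

1. Record the shell as disulfide-bridged silica, since BTDS was the only precursor added after priming.
2. Keep the present dose and growth time. Survival without magnesium shows that they were sufficient.
3. Set up three-hour incubations with and without fresh 10 mM glutathione, then wash. The paired tubes isolate the effect of reduction.
4. Place both in magnesium-free Tris-acetate-EDTA for three hours or longer, together with bare and TEOS-coated rods. Removing magnesium exposes any loss of protection.
5. Examine the samples by gel or electron microscopy. Release the batch if just the bare and reduced BTDS rods have come apart. Leftover silica is acceptable, because protection can end before the whole shell dissolves.

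Such coatings have not behaved alike in every laboratory, so file your own result with the batch record.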